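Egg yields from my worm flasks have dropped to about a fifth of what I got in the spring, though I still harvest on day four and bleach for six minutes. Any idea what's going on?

My best bet is that fewer worms are full of eggs on day four than in the spring. Before the next harvest, look at a drop of culture, then follow that prep under the microscope.

If you see small, thin adults, L4s or cleared medium, suspect too little food per worm, from weaker bacteria or heavier seeding. Count your L1s, return to your spring density and feed whenever the medium starts clearing. Check the temperature beside the flasks too, since two degrees can shift the peak by around half a day. From L1s at 20 °C, expect gravid adults at about three days. Lots of new larvae means you should harvest earlier.

If the adults are packed with eggs, the prep is losing them. Intact carcasses at six minutes suggest aged bleach, so buy a fresh, plain bottle. Early dissolution and poor hatching suggest a stronger product. Either way, stop when most adults have broken open, and wash three times. If eggs are released but then disappear, spin at about 1,200 g for a minute and leave more liquid over the pellet.

Should neither explain it, or the flasks smell off, restart with thawed worms, fresh medium and newly streaked bacteria. A few well-fed 10 cm plates can supply eggs meanwhile.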